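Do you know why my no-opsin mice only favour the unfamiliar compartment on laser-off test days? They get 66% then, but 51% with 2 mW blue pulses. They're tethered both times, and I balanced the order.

My best bet is that they can see the blue light, and it either distracts them or makes the familiar compartment look new. With tethering and order matched, something about running the laser is responsible, and 2 mW pulsed is unlikely to heat tissue enough.

Connect a mouse in the dark and look for glow at the sleeve, cord and headcap. Cover the junction with black heat-shrink, use an opaque cord and paint the cement black. The next suspect is sound from a shutter or laser fan, which you can fix by moving the source outside the room. Light can also reach the retina through the brain, which shielding won't stop.

To tell these apart, compare a session with the laser running but blocked before the patch cord against one with fully shielded delivery. If preference fails with the beam blocked, suspect sound. If both restore it, it was leakage, and if only shielded delivery fails, suspect internal light. In that case, add a dim blue masking light pulsing at the same rate in both compartments during every phase, and habituate the mice to the pulses in another cage for a few days.

If that fails, try lower power or a red-shifted opsin. Get controls back near 66% with the laser on before interpreting any loss in your opsin mice.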